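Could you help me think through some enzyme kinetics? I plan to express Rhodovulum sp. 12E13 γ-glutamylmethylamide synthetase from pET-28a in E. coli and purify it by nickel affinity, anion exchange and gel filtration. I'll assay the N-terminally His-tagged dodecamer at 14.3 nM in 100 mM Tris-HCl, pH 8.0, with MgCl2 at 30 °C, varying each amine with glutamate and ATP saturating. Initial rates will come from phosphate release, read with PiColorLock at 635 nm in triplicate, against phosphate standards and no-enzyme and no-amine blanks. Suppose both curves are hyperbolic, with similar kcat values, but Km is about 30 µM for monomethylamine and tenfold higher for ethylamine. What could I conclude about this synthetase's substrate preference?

Substrate preference is measured by kcat/Km, so similar kcat values and Km values of 30 and 300 µM imply a tenfold advantage for monomethylamine. Both amines have a pKa near 10.6, so protonation does not explain the difference.

The main quantitative risk is that the amine runs out. Dodecamer at 14.3 nM supplies about 170 nM active sites, too few to sequester much substrate. However, an assumed turnover of 1–10 per second gives a maximum rate of roughly 10–100 µM per minute. At 30 µM monomethylamine, 10% would be consumed in about 4–35 seconds, while ethylamine at its own Km would last ten times longer. An incubation of several minutes would therefore inflate the monomethylamine Km more. That would understate the preference and could not create it.

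Tris is a primary amine present in roughly 3,000-fold excess over that Km, so even weak binding could matter. Its bulk makes it a poor candidate for a small amine pocket, and the no-amine blank would reveal turnover. Simple competition would also multiply both Km values by the same factor, preserving their ratio.

The His-tag might shift the absolute constants, but erasing the result would require a tenfold selective effect, about 6 kJ/mol, between substrates differing by one methylene group. That is unlikely for a flexible terminal extension on an assembled, active enzyme.

The synthetase can be concluded to prefer monomethylamine, by about tenfold in catalytic efficiency under these conditions, while processing ethylamine about as fast at saturation. The Km values are apparent constants and should not be read as dissociation constants. Linear progress at the lowest monomethylamine concentration, using shorter times or less enzyme if necessary, would confirm that 30 µM is not an overestimate.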